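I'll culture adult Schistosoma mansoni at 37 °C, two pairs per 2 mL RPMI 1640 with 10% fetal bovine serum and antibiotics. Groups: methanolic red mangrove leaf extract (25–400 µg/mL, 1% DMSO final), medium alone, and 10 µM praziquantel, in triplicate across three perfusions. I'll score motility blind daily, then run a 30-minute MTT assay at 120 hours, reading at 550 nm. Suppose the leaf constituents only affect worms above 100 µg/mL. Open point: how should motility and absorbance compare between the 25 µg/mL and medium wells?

At 25 µg/mL, the extract is fourfold below the stated threshold. If these wells differed from medium while untreated worms stayed active and praziquantel worked, the cause would have to be something neither control tests.

One candidate is the solvent, since the extract wells contain 1% DMSO and the medium wells contain none. To mislead, it would have to depress movement or metabolism visibly over five days. Adult schistosomes in serum-supplemented medium generally tolerate 1%, although it is at the upper end of routine use, so any effect is probably smaller than the variation between wells of four worms.

The other is direct reduction of MTT by mangrove tannins, which could raise absorbance independently of viability. This requires enough reducing material to reach the assay and rival the worms' own formazan production. Each well starts with only 50 µg of crude extract, and its polyphenols have five days to oxidise and bind serum proteins. Moving the worms into fresh MTT solution, as is usual, leaves most of the remainder behind. Interference is more credible at 400 µg/mL or with MTT added directly to the culture medium, where a worm-free extract blank would measure it.

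The 25 µg/mL and medium wells should therefore look essentially alike, with normal motility through 120 hours and similar absorbance at 550 nm. Any mild decline with time in culture should be shared, and both groups should remain clearly above the praziquantel wells on both measures.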